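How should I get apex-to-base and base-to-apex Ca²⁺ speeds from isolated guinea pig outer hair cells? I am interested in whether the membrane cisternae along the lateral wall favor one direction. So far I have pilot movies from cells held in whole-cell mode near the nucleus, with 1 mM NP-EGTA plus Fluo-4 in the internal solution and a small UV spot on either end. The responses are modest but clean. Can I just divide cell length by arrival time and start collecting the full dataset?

A quick calculation from those movies could underestimate speed by up to about threefold and credit the cisternae with an asymmetry caused by your electrode. NP-EGTA that hasn't been photolyzed binds Ca²⁺. Your pipette keeps delivering it near the base while removing the cell's own buffers, so signals heading there probably run into a sink.

The fix that matters most is switching to ester-loaded cells that you never patch. It is worth losing control of concentrations. Moving the electrode to mid-cell is untested and would put it right on the route you are timing.

1. Keep NP-EGTA AM and Fluo-4 AM as 4 mM DMSO stocks.
2. When the cells are ready, mix 5 µL of each into a final 1 mL of DMEM containing 250 µM sulfinpyrazone, which reduces dye export. That gives 20 µM of each ester.
3. Load at 37°C for 40 minutes, wash in L-15 three times, and image right away at room temperature. This recipe is for young explants, so ease off if your isolated cells swell or deteriorate.
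4. Capture some preflash frames and hit one end with a spot roughly 5 µm wide. Work up from about 5 ms, stopping once you can measure a far-end response. Cover both directions, and go confocal if other cells add haze.
5. Convert each pixel to (F − F₀)/F₀, using its preflash average as F₀. Make a position-time plot and take the slope of distance versus half-rise time.

Only compare responses of similar height from the same loading. If stronger ones show longer flat tops, the dye is probably saturating, so cut the UV. With simple diffusion the maximum should stay where you flashed, and a later maximum elsewhere points to stores.

The sink explanation is an inference from limited data, and a slight genuine bias could exist, so let your intact cells decide. If you later need currents too, combine esters with perforated patch.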